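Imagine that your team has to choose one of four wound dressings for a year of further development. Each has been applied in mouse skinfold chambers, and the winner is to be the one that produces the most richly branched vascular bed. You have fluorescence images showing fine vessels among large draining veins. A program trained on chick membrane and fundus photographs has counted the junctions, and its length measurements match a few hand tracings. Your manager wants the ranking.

Look at what the program drew inside the biggest veins before you rank anything. It can mistake one thick vessel for a tangle of thin ones, and it can count the same fork again and again. Every tiny false link adds junctions but hardly any length. So your lengths can match, your overlay can look good, and your count can still be around ten times too high. You could spend a year on the dressing that merely widens veins.

Here is how you find out. First, write down which vessels count, especially whether capillaries do, and hold both methods to that definition. Second, pick images covering all four dressings and the range of widths. Select regions with the thickest vessels, plus a fine-vessel region for comparison. Have the same person mark all their junctions before seeing any overlay.

Third, zoom in and follow each wide vessel. You want one centerline. Any loop, parallel track or cross-link within the lumen is false. Fourth, make sure each real fork has just one marker. Fifth, look for artifacts traced as vessels, and then for missed branches. Sixth, tally those four kinds of error separately.

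Seventh, divide automated by manual for identical regions, and plot manual minus automated against the mean of the two. That is a Bland-Altman plot, and you need one for branches and one for length. If it slopes downward, the excess grows with the count, and subtracting a constant won't help.

Now, can you rank? If the ratio is stable across dressings, a relative comparison may hold. If false junctions are common or vary by dressing, trace manually at about twelve minutes an image, retrain, or use length once you have properly validated it. Automatically merging or filtering markers is unproven, so you would have to test that on new images.

And please don't just divide by ten. The evidence is thin, and part of that gap may come from people leaving out capillaries. Measure your own error, and measure it again whenever the image type changes.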